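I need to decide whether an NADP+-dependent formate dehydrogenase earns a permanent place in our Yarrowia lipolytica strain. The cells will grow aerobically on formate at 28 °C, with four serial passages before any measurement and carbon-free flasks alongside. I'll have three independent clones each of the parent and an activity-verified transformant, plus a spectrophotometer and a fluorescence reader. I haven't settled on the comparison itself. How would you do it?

Most people would worry about stored reserves passing for growth on formate, but your passages and carbon-free flasks cover that. The harder problem is that you're valuing one component in a host that may be unable to tolerate its side effects. A part tested alone can look worthless when it merely needs a partner to contain the harm it does.

In your cells, formate's inhibition of respiration already produces reactive oxygen species (ROS). More NADPH could support biosynthesis while worsening that stress, so a simple two-strain comparison could underrate the enzyme and cost you the construct. This doesn't happen everywhere, and published results point both ways, so build the check into the experiment.

You need to learn whether ROS caused by the enzyme are hiding its benefit. Split every clone between flasks with 10 mg/L butylated hydroxytoluene, vortexed in from a 1,000-fold acetone stock, and flasks with acetone only. Lower the dose if it inhibits the parent. From final biomass, calculate I = (treated engineered / treated parent) / (untreated engineered / untreated parent), with a log-scale confidence interval. A hidden benefit needs both I above one and the treated transformant ahead of the treated parent.

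Then stain for 30 minutes with 20 µM dichlorofluorescin diacetate, read at 485/535 nm and divide by OD. Persistently high ROS make a failed rescue inconclusive. If ROS were never raised, or drop with no growth gain, investigate flux, ATP or assimilation. If they drop and the transformant pulls ahead, keep the enzyme.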